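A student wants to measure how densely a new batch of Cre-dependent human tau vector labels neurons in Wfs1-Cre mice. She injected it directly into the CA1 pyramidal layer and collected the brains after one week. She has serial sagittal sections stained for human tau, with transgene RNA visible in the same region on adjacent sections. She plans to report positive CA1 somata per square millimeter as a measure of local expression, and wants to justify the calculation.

A neuron contains human tau because it either makes the protein or receives it from another cell. The positive count is therefore N = E + T, where E counts expressing cells and T counts cells labeled only by transfer.

After entorhinal injection, T depends on where the transduced neurons project, which Wfs1-Cre alone does not fix. At AP −4.85 and ML +3.45 mm, DV −3.3 gives CA1-selective spread by four weeks, whereas −3.7 gives dentate spread with weaker CA1 labeling. Such experiments must be separated by depth.

Here, the vector went into CA1 itself, whose neurons express Wfs1. No entorhinal route is being selected, one week allows little transfer, and the RNA confirms local expression. Thus T is small and N ≈ E.

Her usual calculation follows. She should count somata with at least twice the tau signal of negative neurons in the same image, then calculate each mouse's density as D = ΣN / ΣA, where A is the CA1 area in each section. She can report D as planned.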